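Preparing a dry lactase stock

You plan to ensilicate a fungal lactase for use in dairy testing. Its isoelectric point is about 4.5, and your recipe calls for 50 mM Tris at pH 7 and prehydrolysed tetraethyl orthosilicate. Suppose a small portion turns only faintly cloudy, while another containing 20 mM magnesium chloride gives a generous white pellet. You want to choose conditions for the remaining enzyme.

Picking the larger pellet would count precipitate as captured enzyme, although the solid may hold very little. With an acidic antigen fused to a basic domain, Tris can give essentially no filterable powder, and magnesium adds precipitate while leaving most protein behind. Glycine captures that fusion almost completely, for reasons that remain uncertain. Lactase may behave differently, so check it directly.

1. Prepare duplicate 1 mL samples at 1 mg/mL in 50 mM Tris at pH 7 and in 50 mM glycine at pH 7.4. Include protein-free blanks to reveal assay background.
2. Add prehydrolysed tetraethyl orthosilicate at 1:50. Measure the pH, since it may shift from the starting value.
3. Wait one hour, centrifuge at 14,500 × g, and wash the pellet with 200 µL of water.
4. Assay the supernatant and wash against buffer-matched standards. Multiply each concentration by its volume and add the amounts to find the uncaptured protein.
5. Scale up the condition that leaves least behind, reproducing its reaction pH. Confirm that a 0.7 µm filter holds the particles before committing the stock. Assay the filtrate during collection, then dry the solid for 24–48 hours.
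6. Release 1 mg of powder for one hour, starting with 0.5 mL of 50 mM Tris at pH 7 and 0.5 mL of 190 mM sodium fluoride at pH 2.9. Acidified fluoride requires hydrofluoric acid precautions.
7. Exchange the buffer, compare recovery with input, and check that the lactase is intact and active.

If neither buffer works, try a pH series or 20 mM calcium chloride in Tris. Calcium captures most of the antigen fusion and preserves its activity, but it leaves more behind than glycine, and its scale-up performance and heat protection aren't established.

Stay with Tris if it captures the lactase and the enzyme comes back intact. If it leaves substantial protein behind and glycine passes these checks, make the stock in glycine.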